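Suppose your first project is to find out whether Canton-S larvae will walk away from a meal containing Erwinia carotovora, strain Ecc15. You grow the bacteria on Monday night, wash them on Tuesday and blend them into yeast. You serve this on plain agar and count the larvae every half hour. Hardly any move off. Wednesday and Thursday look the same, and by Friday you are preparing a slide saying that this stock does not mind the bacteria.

Hold that slide, because the dish you chose can erase the behavior. An overnight culture is in stationary phase, and it apparently needs fresh nutrients before it makes anything larvae dislike. You might expect the yeast to provide them, but it is not enough. On plain agar, expect almost everyone to stay. On nutrient agar, expect most to leave within a few hours. Your three matching days cannot tell you that a cue was ever there.

So begin by pouring LB agar, with 10 g tryptone, 5 g yeast extract, 5 g NaCl and 15 g agar per liter.

Next, resuspend the overnight culture in PBS to an OD600 of 200, and mix 100 microliters into half a gram of baker's yeast, roughly 500 microliters. Nominal density is suspension OD times suspension volume divided by yeast volume, which gives 40. Pilot your dose, since 20 to 40 acts quickly and 5 to 10 more slowly.

Now put 100 microliters on the LB and let it sit for 30 minutes at room temperature. That interval works, although we do not know the minimum.

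Add at least 40 rinsed second-instar larvae, keep them dark, and repeatedly count the fraction off the food for at least two and a half hours. Use triplicate plates in three independent experiments.

You need three controls on LB: clean yeast, heat-killed Ecc15 and harmless E. coli, with the bacteria at matched density. Larvae should stay on each, which also shows that LB is not luring them away. Run the live mixture on agarose too, so you see the contrast yourselves.

Finally, remember the limits. We infer the metabolic explanation from the effects of substrate and heat killing, and the cues are unidentified. Nor does LB make every bacterium repellent. With a new species, vary surface and duration, include Ecc15, and confine any negative conclusion to what you tested.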